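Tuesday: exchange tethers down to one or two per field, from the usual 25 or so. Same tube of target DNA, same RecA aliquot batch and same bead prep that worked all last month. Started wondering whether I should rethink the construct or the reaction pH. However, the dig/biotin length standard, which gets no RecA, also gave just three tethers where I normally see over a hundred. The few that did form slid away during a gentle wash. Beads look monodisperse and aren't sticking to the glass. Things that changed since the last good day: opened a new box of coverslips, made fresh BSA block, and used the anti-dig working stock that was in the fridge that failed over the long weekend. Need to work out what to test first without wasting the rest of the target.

The warmed anti-dig is my best bet. The standard failed without RecA, and sliding tethers suggest weak anchoring, so the construct and pH can stay.

I'll test with the standard only, changing one thing per chamber:

- First comes fresh anti-dig from frozen or newly reconstituted stock, about 20 µg/mL for 30 minutes, beside the suspect stock.
- If that fails, I'll try old or borrowed coverslips with fresh antibody, since the new glass may adsorb it poorly. Plasma or KOH cleaning may rescue the box.
- Last is another BSA lot, as biotin contamination could block the beads.

If all fail, I'll try fresh beads and standard, especially if they shared that fridge. The target stays frozen until I get around a hundred wash-resistant tethers again. Good antibody goes into single-use aliquots.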